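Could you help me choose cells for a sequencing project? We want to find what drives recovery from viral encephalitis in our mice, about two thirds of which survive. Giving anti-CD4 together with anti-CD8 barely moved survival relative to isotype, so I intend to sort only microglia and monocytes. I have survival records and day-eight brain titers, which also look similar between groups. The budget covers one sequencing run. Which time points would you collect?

Settle which cells to sort before choosing time points, because your data leave T cells in contention. A partial T cell response can be more damaging than none, so mice lacking both subsets can outlive those lacking just one. You could be sorting away the cells you need. That reversal is known from one immunodeficient model and is absent in several others, so test yours as follows.

1. Run isotype, anti-CD4, anti-CD8 and both antibodies side by side. The single depletions are the essential addition.

2. Power the experiment for those arms. At your baseline, 80% power with three corrected comparisons takes about 25 mice per arm for a drop to 20% survival, or 70–80 for a drop to 40%.

3. Reserve a few extra mice to verify that the targeted cells are gone from the brain and the other subset's numbers are intact.

4. Keep depleting through recovery, weigh daily, and assay brain virus at about three weeks. Matching day-eight titers can hide delayed clearance, though late samples represent only survivors.

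5. Use log-rank tests against isotype at 0.05/3, plus corrected tests of combined against single depletions. From the surviving fractions, calculate the interaction as S(both) − S(anti-CD4) − S(anti-CD8) + S(isotype). Its approximate standard error is √[Σ S(1−S)/n], where n is each arm's size.

6. If a single depletion is worse than the combination, repeat it with histology and viral loads. Extra injury without extra virus suggests immune damage. Measure early IgG and circulating interferon gamma too, since CD4 loss can lower both.

Include T cells in the sort if any depletion shifts survival either way, and sample just before the curves separate. If only weight or clearance changes, include them and sample during recovery. Leave them out only if all three confidence intervals exclude effects you would care about.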